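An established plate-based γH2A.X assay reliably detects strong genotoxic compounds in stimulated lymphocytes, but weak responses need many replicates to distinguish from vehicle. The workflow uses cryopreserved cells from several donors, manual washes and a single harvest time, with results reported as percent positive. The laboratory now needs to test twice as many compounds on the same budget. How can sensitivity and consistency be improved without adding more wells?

I would start by replacing percent positive with γH2A.X intensity measured within cell cycle phases. Stimulated lymphocytes have a high, variable replication background, and a threshold discards the small shifts that weak compounds produce. Assuming a flow or imaging readout, add a DNA dye and report median intensity in G1, S and G2/M relative to the same donor's vehicle wells on that plate. Keep S phase in the analysis, since many weak genotoxins act there. Exclude dead and cleaved caspase-3-positive cells, and aim for 5,000 to 10,000 cells per well. Reanalysing old files by intensity is a free first test.

Next, reduce handling noise. Bank large lots of cells, standardise thawing and stimulation, and stimulate in bulk before plating. Use master mixes, timed fixation and as few washes as possible, with a fixed residual volume. Keep DMSO constant, ideally at 0.1 to 0.5%, scatter vehicle wells across the plate and limit edge evaporation. Include a weak positive control near the detection limit, because a strong one will not reveal lost sensitivity.

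The extra capacity should come from fewer replicates. Screen in one or two well-characterised donors, using four or five concentrations in single or duplicate wells, and fit a concentration trend. Confirm only positive and borderline compounds in further donors, accepting that this may miss some donor-specific responses. Avoid pooling live donors, since they react against each other. For flow, fluorescent barcoding lets you pool fixed samples for staining, which saves antibody and removes staining differences.

Check the harvest time once, comparing about 4 and 24 hours with a few weak compounds. Direct damage can fade early, while replication-dependent effects take longer. Treat increases seen only with heavy cytotoxicity cautiously.

Before switching, run known weak positives and negatives blind on three separate days. If half the wells give the same detection and false-positive rates, you can double throughput.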